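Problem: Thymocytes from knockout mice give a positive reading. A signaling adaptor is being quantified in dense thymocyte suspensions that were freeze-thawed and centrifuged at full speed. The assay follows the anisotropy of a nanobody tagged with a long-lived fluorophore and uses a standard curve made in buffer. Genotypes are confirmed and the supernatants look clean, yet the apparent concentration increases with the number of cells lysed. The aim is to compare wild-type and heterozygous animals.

The likeliest culprit is soluble nucleic acid. Thymocytes have little cytoplasm relative to their DNA, and a clean-looking supernatant can hold enough DNA and RNA to slow the probe as though it had bound the adaptor. Spinning again will do little.

To correct this, lyse in PBS with 5 mM MgCl2, a trace of Triton X-100 (0.01%) and EDTA-free protease inhibitors. Break down both polymers with Benzonase, initially for 90 minutes at 37 °C, and centrifuge as usual. Use a blot to make sure the adaptor stays soluble and undegraded, moving to a lower temperature if it does not.

Neither these conditions nor the mechanism is established for thymocytes. Test an identically labeled irrelevant nanobody in buffer, enzyme-treated lysate and a no-enzyme incubation, and intensify treatment until the signal settles. Look into autofluorescence, scatter and stickiness only after that.

Remake the standards in treated knockout lysate, keeping total lysate equal and the probe unsaturated. Deduct the irrelevant nanobody's reading throughout, and set the detection threshold at 3.3 × treated-blank standard deviation/slope.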